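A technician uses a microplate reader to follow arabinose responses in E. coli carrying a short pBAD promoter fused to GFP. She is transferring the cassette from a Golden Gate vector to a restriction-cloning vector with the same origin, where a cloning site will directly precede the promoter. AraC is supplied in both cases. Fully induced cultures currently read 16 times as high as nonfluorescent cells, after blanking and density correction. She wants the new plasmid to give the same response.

Carry the original upstream junction across, or select a spacer by measurement if the new plasmid proves too dim.

**Why is copying the cassette exactly not enough?**

Transcription also depends on DNA just upstream of a short promoter, whichever cloning method put it there. Changing only four bases can alter output about tenfold. A translational insulator acts too late to help, and another promoter's tolerance says little about pBAD.

**What reading should she be prepared for?**

She should calculate 1 + (B - 1)/f, with starting brightness B = 16 and a provisional fold loss f = 10. That is 2.5 times background at full induction, so weaker responses could vanish.

**How should she obtain a spacer?**

Designed neutral sequences are undependable. She should insert 36 random bases immediately before the promoter in the poorer context, then read about two 96-well plates with and without arabinose, with AraC present. Clones matching the old plasmid in both states should be retested, ideally by cytometry, sequenced and checked in the final vector.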